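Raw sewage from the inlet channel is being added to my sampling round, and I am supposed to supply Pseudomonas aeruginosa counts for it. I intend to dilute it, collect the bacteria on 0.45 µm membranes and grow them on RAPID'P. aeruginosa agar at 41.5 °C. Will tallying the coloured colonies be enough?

I should first streak 30–40 blue, green or brown colonies on both this agar and non-selective LB. In treated effluent, about a quarter fail to regrow on the selective agar, nearly all of them other organisms. If raw sewage behaves likewise, my tally would include impostors.

From LB, I'll identify the failures and some survivors by MALDI-TOF mass spectrometry. If failures are other species and survivors mostly P. aeruginosa, I'll routinely restreak and count only regrowth. Otherwise, or if hardly any fail, I'll skip that screen and identify colonies from LB.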